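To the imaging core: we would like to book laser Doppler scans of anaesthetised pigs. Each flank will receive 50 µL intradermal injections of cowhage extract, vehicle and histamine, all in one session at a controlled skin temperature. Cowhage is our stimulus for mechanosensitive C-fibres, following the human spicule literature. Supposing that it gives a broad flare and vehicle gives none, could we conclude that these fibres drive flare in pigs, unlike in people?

Most people would ask whether anaesthesia blunts the vascular response, but your histamine sites will show whether the skin can still flare.

Our concern is that the comparison changes the means of delivery along with the species. A stimulus can appear selective because it reaches only some of the cells able to respond. Place it elsewhere in the tissue, and it may recruit others.

Your human benchmark comes from spicule tips, whereas your pigs will receive fluid through a needle. In people, that change alone takes the vasodilated area from about 1 cm² to about 14 cm², probably because the extract reaches deeper mechano-insensitive C-fibres. We can only suspect the same in pigs, but that is enough to undermine your conclusion. You could report a species difference, and credit the wrong fibres, for a response that human skin also gives.

Cowhage is nearly flare-free only on spicules, so add spicule sites on the same animals. If route is responsible, these should stay local while the injected sites flare. For an injected probe, use β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, giving 50 µL in synthetic interstitial fluid at pH 7.4. In human forearm skin, both activate mechanosensitive fibres and largely spare mechano-insensitive ones. Pilot them against vehicle and histamine, and confirm their selectivity with single-fibre recordings in pigs before assigning any flare to a fibre class.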